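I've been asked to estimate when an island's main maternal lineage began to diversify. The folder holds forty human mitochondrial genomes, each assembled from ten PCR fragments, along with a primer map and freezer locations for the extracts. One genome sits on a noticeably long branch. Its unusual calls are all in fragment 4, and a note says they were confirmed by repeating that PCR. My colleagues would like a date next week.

Those calls all sit inside one amplicon, and mutations have no reason to respect our primers. With no recombination in mtDNA, I have to consider mixed samples. That matters because my date depends on mutation counts, which a mosaic could inflate.

The note doesn't reassure me. At best, it shows that fragment 4 belongs to this person. Ordinarily I'd blame the odd fragment, but the other nine could be the strays, and then this person might not belong in the island lineage at all. Masking the calls would only hide that.

I'll look for a lineage matching fragment 4, and for a batchmate matching the other nine. Then I'll request fresh PCRs from the original extract, covering fragment 4 through its overlaps and at least one other fragment with distinguishing sites.

If the majority changes, we resequence the genome and check the donor. If only fragment 4 changes to agree, we replace it outright. If both hold and fit one lineage, the long branch stays. If two lineages persist, we investigate contamination or nuclear copies. The dating waits until I know.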